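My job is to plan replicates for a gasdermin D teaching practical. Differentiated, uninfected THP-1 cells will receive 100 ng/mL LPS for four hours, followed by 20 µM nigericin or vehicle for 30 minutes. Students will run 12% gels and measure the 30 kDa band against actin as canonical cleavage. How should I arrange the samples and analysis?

We will be assigning a fragment by size, which fails when a related species runs close enough to be counted with it. That can occur in THP-1 cells infected with mycobacteria, where two bands appear, antibodies recognise both, and only the upper matches the canonical fragment.

But that match is judged against cells given LPS plus nigericin, and those are exactly my samples. Their band is the standard itself, so ordinary densitometry will do.

I will prepare three independent cultures, keep each treated and vehicle pair on one gel, and use unsaturated exposures. Students can report band/actin, since dividing by a vehicle signal at background would give meaningless fold changes.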